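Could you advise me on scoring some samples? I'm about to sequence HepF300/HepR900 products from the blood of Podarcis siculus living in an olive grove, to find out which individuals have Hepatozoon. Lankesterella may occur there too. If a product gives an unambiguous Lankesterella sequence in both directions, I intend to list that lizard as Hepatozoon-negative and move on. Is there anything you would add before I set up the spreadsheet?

Change that entry to "eimeriorinid present, Hepatozoon undetermined". A co-infected lizard can give a flawless read of the eimeriorinid alone, although the evidence comes from only a handful of Podarcis. Reading the same product in both directions doesn't exclude this.

Put each such extract through melt-curve qPCR using JM4_F/JM5_R, with a blank and a Hepatozoon-positive control. Let your own standard fix the position of the Hepatozoon peak, close to 81°C. Don't score on amplification, which Lankesterella could supply. Record a co-infection wherever that peak appears, and "not detected" where it is missing from a run with good controls.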